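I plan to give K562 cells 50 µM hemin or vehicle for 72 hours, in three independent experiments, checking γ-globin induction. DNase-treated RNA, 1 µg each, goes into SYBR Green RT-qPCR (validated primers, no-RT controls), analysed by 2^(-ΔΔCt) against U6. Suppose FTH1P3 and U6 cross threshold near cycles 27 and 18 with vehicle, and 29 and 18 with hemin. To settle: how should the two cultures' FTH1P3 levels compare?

With vehicle, ΔCt is 27 − 18 = 9, and with hemin it is 29 − 18 = 11. The ΔΔCt is therefore 2, corresponding to a ratio of 0.25.

The main question is whether erythroid differentiation changes U6 itself. To create this entire difference, U6 would have to rise fourfold, moving its Ct about two cycles earlier. Instead it stays at 18 from equal RNA inputs. A real rise could be concealed only by a matching loss of input or reverse transcription efficiency, for example through hemin carryover. That would require an unlikely coincidence, particularly as RNA purification removes most hemin. Induced globin mRNA also cannot dilute the target fourfold, since all mRNA makes up only a few percent of total RNA.

Background and assay range are the other consideration. FTH1P3 is an intronless pseudogene, so genomic DNA could contribute, but the DNase treatment and no-RT controls address this. A no-RT signal at cycle 35 would represent only about 2% of the signal at 29. Cycles 18 to 29 ordinarily lie within the linear range of validated assays, and even 90% amplification efficiency would only change the fold difference from 4 to about 3.6.

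The hemin-treated cells should therefore contain about one quarter as much FTH1P3 RNA as the vehicle-treated cells, relative to U6. This is a roughly fourfold, or 75%, decrease, with γ-globin induction serving as confirmation that the cells responded to hemin.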